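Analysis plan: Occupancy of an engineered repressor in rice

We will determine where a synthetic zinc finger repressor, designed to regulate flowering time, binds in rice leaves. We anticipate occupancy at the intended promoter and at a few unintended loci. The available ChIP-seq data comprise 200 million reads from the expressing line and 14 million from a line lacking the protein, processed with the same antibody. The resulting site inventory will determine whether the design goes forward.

Primary MACS2 calls (q = 0.05) will use five random 16-million-read ChIP subsets, each compared with the control. Leaving so large a depth gap to internal scaling may hide around half the sites. Because this effect has not been widely tested, we will run all reads as a diagnostic and reject that list if it is shorter.

We will assess completeness by repeating the subset calls with `-p 0.001 --scale-to large --nomodel --extsize L`, taking fragment length L from cross-correlation. Candidates consistently meeting an irreproducible discovery rate of 0.01 across all pairs will be compared with the primary calls.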